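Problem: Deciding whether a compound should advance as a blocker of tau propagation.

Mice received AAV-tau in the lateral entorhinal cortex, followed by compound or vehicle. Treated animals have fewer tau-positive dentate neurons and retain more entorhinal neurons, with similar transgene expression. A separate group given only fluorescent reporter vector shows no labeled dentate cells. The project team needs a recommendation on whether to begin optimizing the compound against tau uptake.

Cause: Downstream counts include any cells that acquired the vector and made tau themselves. When a projection dies, vector released from its terminals is a leading explanation for such cells. A compound that merely keeps axons alive could therefore lower the count. The reporter-only group tests healthy axons and would not favor protein transfer even at a higher dose.

Action:

1. Plot each animal's count against entorhinal survival, calculated as 100 × injected-side neurons / opposite-side neurons. Assess terminals by zinc staining, since sprouting can hide losses in general synaptic markers.
2. Run the key control, reporter plus the damaging tau dose, beside reporter alone and a subtoxic tau dose. Match capsid, promoter and timing, and equalize total particles between reporter groups.
3. Treat spread as nonspecific if reporter reaches dentate cells only after degeneration.
4. Because support for vector release is indirect, test for transgene RNA in situ and vector genomes in isolated granule cells. Homogenates include incoming axons. Tau without either nucleic acid supports protein transfer.

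Decision: Describe the compound as neuroprotective, and defer uptake optimization until these checks are complete.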